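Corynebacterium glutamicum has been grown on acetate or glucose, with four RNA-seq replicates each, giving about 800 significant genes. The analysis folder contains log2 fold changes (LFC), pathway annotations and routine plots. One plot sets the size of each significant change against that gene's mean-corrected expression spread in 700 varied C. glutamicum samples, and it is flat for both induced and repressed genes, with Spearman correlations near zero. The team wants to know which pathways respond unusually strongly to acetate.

Read counts arise from sampling a pool of transcripts, so a gene's expected count is roughly proportional to its abundance, its length and the library's depth. Normalization handles depth, and length cancels when the gene is compared with itself. What remains is

LFC ≈ log2(abundance on acetate / abundance on glucose).

The size of this quantity can be written as g × r, where g is the change typical of genes with similar variability across conditions, and r is the gene's departure from that expectation. Such variability is called transcriptional plasticity. When g increases with it, flexible genes crowd both ends of a ranking and constrained pathways are overlooked. One then estimates plasticity from a large compendium and regresses it out.

Here the plot against 700 varied samples is flat in both directions. Thus g is effectively constant within each direction, and dividing by a constant leaves the order unchanged. A fitted correction would contribute only the chance wiggles of its curve. Ordinary fold-change ranking is appropriate, and the analysis proceeds as usual.

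1. Take the differential expression table, and confirm that positive LFC means higher expression on acetate.
2. Retain genes with enough reads for a reliable estimate, and match their identifiers to the pathway annotations, with one entry per gene.
3. Order them from the most positive LFC to the most negative.
4. Run preranked gene set enrichment. Its running sum rises at pathway members and falls at other genes, so a large excursion shows that members cluster toward one end.
5. Correct for testing many pathways, and report those with adjusted P < 0.1, together with their normalized enrichment scores and leading genes.
6. Repeat with Wald statistics to see whether any conclusion depends on noisy estimates.

Pathways concentrated at the top can be read as strongly induced on acetate, and those at the bottom as strongly repressed.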